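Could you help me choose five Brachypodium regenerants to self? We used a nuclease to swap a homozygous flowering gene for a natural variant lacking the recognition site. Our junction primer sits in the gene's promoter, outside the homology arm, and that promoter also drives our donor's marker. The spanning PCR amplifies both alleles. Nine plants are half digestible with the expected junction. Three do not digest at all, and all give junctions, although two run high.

Your promoter primer can also bind the marker cassette. Donor copies can therefore recombine, integrate randomly and give a real junction of exactly the expected size. Add some mutated leaf tissue, and a plant looks heterozygous without transmitting any replacement.

1. Map both primers against the whole transferred DNA, and confirm that starting-line amplicon digests completely.
2. Take all three resistant plants first. Losing both sites probably reflects the strong, early cutting that makes replacement heritable. Keep the two with high bands, since true targeting can use end joining on that side and homologous recombination on the other.
3. Give your last two places to half-digestible plants.
4. Genotype twelve selfed offspring each. For a nonchimeric heterozygote, the chance of at least one replacement homozygote is 1 − 0.75^12, or 97%. Seek offspring with the junction, no original allele and only donor-derived spanning product.
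5. Verify both ends by DNA blotting and long-range PCR.

The evidence behind this order is sparse, and resistance can come from end joining alone, so let the offspring decide.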